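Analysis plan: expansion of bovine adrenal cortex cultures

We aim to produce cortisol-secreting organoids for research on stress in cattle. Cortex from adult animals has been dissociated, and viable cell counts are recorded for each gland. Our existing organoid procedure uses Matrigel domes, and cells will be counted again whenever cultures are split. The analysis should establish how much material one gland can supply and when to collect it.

Culture format will be settled before yield is estimated. Adult human adrenocortical cells self-assemble in suspension and expand until about passage three, whereas in domes they tend to grow adherently and are mostly lost on passaging. Counts from domes alone could therefore understate what a gland can supply.

That evidence is limited and may not apply to cattle. We will seed each preparation without matrix on low-adhesion plates and embed a spare aliquot. At every passage, we will divide cells recovered by cells seeded. These ratios will determine the format and show when bovine expansion slows.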